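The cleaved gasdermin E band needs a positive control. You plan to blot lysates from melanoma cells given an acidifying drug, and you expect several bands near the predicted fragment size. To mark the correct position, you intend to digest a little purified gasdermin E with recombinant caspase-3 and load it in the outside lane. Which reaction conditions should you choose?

Use standard neutral caspase buffer. Buffer choice becomes a problem when you are judging whether caspase-8 cuts gasdermin E, because that reaction is weak under standard conditions and markedly better at pH 6.5. Your digest uses caspase-3, which cuts clearly in standard buffer, and its only purpose is to supply a marker. It does not have to reproduce conditions in the treated cells.

Start with 2 µM gasdermin E and 100 nM caspase-3 at pH 7.4 and 37 °C, using fresh DTT. Keep a second tube without enzyme. Check samples at 30 and 120 minutes for a fragment that appears only with enzyme, and stop the reaction by heating in SDS sample buffer. A disappointing yield should send you to the activity and amount of the enzyme.

A matching lysate band supports gasdermin E cleavage, but it cannot identify the protease, since caspase-3 and caspase-8 cut at the same site. Make one batch at pH 7.4, freeze it in aliquots, and load it beside the uncut protein on each blot.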